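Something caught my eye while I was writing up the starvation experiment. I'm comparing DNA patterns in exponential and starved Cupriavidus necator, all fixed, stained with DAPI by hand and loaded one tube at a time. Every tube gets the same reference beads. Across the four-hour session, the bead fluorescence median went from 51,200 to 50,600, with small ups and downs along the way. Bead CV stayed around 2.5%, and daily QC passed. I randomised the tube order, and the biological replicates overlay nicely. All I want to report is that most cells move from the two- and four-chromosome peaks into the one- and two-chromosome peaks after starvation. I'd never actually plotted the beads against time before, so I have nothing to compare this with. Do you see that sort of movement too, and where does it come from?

That much movement is normal, and nothing here needs fixing. Your bead median fell by about 1.2% in four hours, with a steady CV and passing QC, which is what you'd expect from a healthy cytometer.

The slow component usually comes from the instrument and room warming, which slightly alters laser output, alignment and detector response. The small ups and downs mostly reflect fluidic variation between tubes, plus sampling noise in each median. It isn't worth working out which dominates at this size.

Your conclusion rests on cells moving between peaks roughly twofold apart, so a 1.2% shift cannot explain it. Randomising the order also guards against drift masquerading as a starvation effect. I'd leave the data uncorrected, report the fraction in each peak for each biological replicate, and add something like this to the methods: "Samples were acquired in random order with internal reference beads, whose median fluorescence changed by 1.2% from start to finish, with a CV of approximately 2.5%."

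Keep the plot as your baseline for future sessions with the same bead lot and settings. A sudden step or a widening CV would be a reason to check for bubbles or a partial clog, but you can carry on writing this one up.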